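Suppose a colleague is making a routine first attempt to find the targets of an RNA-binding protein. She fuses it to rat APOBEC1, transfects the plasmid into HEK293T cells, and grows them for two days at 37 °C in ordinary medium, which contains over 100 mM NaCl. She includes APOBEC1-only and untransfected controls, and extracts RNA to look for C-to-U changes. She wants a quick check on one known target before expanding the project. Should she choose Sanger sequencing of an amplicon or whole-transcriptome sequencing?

The usual approach is to let the enzyme work at physiological salt and read an amplicon, and its flaw appears when the enzyme is purified. Rat APOBEC1 fusions used without cofactors can then lose all Sanger-detectable editing at 75 mM NaCl or at 25 °C. Results differ between labs, so anyone using purified protein should start at 37 °C in about 20 mM NaCl and check saltier and cooler reactions alongside.

Her fusion, however, is made and does its editing inside living cells. Fusions expressed that way need no low-salt treatment, and diluting the medium would only stress the cultures. Her growth conditions can stay as they are.

The choice therefore depends on her question, which concerns a single known target. An amplicon answers it quickly and cheaply, whereas whole-transcriptome sequencing is better saved for finding new targets. She should amplify the same region from all three groups, using the untransfected cells to exclude existing variants and the APOBEC1-only cells to gauge untargeted editing. She should keep her normal medium and go ahead with Sanger sequencing.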